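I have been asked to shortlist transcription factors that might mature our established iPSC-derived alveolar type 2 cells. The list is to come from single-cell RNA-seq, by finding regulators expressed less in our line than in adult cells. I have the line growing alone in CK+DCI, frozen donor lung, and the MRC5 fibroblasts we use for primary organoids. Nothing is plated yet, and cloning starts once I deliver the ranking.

My ranking depends on an undisturbed baseline. Giving both populations MRC5 looks fair, but within a week it can lower SFTPC and NKX2-1 in the derived cells and turn some into KRT17-positive transitional cells. I might then clone factors that merely reverse my own coculture. I will keep our line feeder-free, starting primary cocultures 21 days before capture and the faster derived cells seven days before, so confluence matches. Hits could still reflect unequal feeders or duration. Since the evidence covers one line, I will check SFTPC and KRT17 in a one-week coculture pilot.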